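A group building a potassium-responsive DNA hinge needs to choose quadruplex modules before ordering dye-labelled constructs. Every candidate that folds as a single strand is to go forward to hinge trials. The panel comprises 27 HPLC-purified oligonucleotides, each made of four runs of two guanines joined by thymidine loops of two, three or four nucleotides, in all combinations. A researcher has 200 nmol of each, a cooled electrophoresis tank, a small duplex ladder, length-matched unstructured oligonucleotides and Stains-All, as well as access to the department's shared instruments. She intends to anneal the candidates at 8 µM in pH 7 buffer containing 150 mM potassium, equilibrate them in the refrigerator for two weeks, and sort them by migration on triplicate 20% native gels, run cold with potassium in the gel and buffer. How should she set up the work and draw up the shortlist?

The shortlist depends on what a band's position can establish. These strands are only 14 to 20 nucleotides long and can form just two stacked quartets alone, so some will probably fold weakly and others may gain stability by pairing. Two cold weeks in potassium allow either outcome. Purification makes truncated products an unlikely source of confusion, and potassium in a cooled gel limits unfolding during the run.

Migration, however, reflects shape and effective charge as well as strand number. A band well ahead of its unstructured partner suggests a folded monomer, but one level with it could be an unfolded strand, a compact dimer or a monomer whose compaction is offset by bound potassium. A duplex ladder cannot calibrate those shapes, and triplicates would simply reproduce the ambiguity. How many candidates will be affected is uncertain, but since every true monomer is meant to advance, wrongly discarding one matters as much as labelling a dimer.

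Circular dichroism could confirm a quadruplex without counting its strands. Melting at different concentrations addresses both questions. Quadruplex unfolding lowers absorbance at 295 nm, and a monomer's midpoint should be independent of concentration, whereas a multimer's should rise with it, often with a lag between heating and cooling. This needs only a temperature-controlled spectrophotometer, likely to be among the shared instruments, and well under half of each stock.

She should keep the gels and add melting and cooling curves at 295 nm for all 27 candidates, at 8 and 80 µM in the same buffer, using a short-path cell for the latter. Both sets should receive the same cold storage and be heated slowly from about 4 °C, so that slowly formed dimers are represented. Candidates with a reversible transition and midpoints agreeing within about two degrees go forward, whatever their band position. Those with no transition or a clear concentration shift stay back, unless a distinct fast band shows that a folded monomer is also present.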